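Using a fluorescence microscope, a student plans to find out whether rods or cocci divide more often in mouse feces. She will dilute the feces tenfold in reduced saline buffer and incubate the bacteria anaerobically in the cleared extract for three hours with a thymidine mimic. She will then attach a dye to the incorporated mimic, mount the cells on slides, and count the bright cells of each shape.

**What will she probably see?**

Hardly any cells will be labeled. The dilute extract seems unable to support replication, and switching from cytometry to microscopy cannot change that.

**What should she do instead?**

She should combine extract and reduced BHI equally, then give 20 µM EdU anaerobically for three hours at 37°C. Labeling should resemble that in pure broth. Evidence is limited, so she should prepare pure-broth and clicked no-EdU slides too.

**What will her counts mean?**

They will show which shapes can replicate and label in that mixture, without establishing which were dividing in the mouse.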